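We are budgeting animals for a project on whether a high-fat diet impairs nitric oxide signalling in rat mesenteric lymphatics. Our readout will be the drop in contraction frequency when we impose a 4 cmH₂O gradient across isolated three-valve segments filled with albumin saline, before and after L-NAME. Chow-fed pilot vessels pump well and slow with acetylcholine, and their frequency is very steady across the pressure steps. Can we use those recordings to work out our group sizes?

Collect a new pilot first. Even healthy segments with three or four valves seldom slow at that gradient, so your controls have almost no response for the diet to impair. Switch both groups to two-valve segments, most of which respond, and record before and after 20–30 minutes in 100 µM L-NAME. Base your numbers on those data, since published experience is limited. Luminal L-arginine at 1 mM makes most long segments respond too, but it enhances the pathway you are comparing and often defeats L-NAME. Keep blockade to separate, unsupplemented vessels.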